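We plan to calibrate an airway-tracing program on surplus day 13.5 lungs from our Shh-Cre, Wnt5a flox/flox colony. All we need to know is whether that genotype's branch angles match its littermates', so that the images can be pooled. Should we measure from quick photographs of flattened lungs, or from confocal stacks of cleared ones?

A conditional mutant that looks normal often invites too large a conclusion, because cells the tool misses can conceal a population's role. Small tracer injections in the cortex, for instance, miss the earliest-born neurons and get them misclassified. Likewise, Shh-Cre can miss Wnt5a defects that the later Sox9-Cre brings out, probably by sparing some cells. Reports are mixed, so anyone calling the gene dispensable must check deletion first.

Your question, however, concerns only the shape of these animals' lungs. Spared cells may well be present, but the angles you measure are the ones your program will meet either way.

Use the confocal stacks, since flattening distorts angles. Compare the same identified branches, blind to genotype, and pool the images if they agree within your calibration tolerance. Label the finding with that genotype and stage.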